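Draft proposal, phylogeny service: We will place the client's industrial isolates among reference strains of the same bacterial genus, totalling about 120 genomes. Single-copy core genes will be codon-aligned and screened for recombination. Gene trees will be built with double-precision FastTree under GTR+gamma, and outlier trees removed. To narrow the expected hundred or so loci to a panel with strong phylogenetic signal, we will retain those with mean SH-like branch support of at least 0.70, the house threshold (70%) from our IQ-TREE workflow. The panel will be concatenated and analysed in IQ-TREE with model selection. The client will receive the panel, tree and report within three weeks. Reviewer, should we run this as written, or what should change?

The quantity recorded for each locus is mean SH-like support, while the property sought is its ability to place the isolates. Codon alignment, recombination screening and outlier removal are appropriate preparation. Double precision deals with the very short branches expected among close relatives, and GTR+gamma is adequate for screening.

The weak link is the transferred threshold. A house value of 70% in IQ-TREE presumably refers to bootstrap support, which measures how often a split recurs across resampled alignments. FastTree's SH-like value instead compares a split with its two neighbouring rearrangements, holding the surrounding tree fixed. A branch can win that local comparison yet recur poorly under bootstrapping. Thus 0.70 and 70% are not interchangeable, and the filter risks admitting weak loci while labelling them strong.

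Averaging adds a second difference. FastTree collapses identical sequences and gives no support values within those groups. A conserved locus that fails to distinguish many isolates can therefore score well on its remaining branches, while a more variable one is penalised for poorly resolved splits among near-clones. Simply raising the cutoff would not repair this, and no fixed conversion would recover the house criterion.

The concatenated tree might well survive these problems, since weak loci mostly add little information. The panel is itself a deliverable, however, so its selection must be defensible. Speed hardly justifies the substitution, because about a hundred single-gene alignments of 120 sequences can be analysed in IQ-TREE on a multicore server well within three weeks.

The gene-tree step should change: build these trees in IQ-TREE with the same support method and settings for which the house 70% threshold was set, then apply that threshold. The remainder can run as written. It is clear that the cutoff cannot be assumed to transfer, although how much the panel will change is uncertain.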